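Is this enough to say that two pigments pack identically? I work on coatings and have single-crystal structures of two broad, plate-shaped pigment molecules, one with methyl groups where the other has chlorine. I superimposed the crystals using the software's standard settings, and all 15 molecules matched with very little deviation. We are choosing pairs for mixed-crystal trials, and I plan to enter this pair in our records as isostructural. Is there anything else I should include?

What catches my eye is that you compared only 15 molecules of something plate-shaped. A cluster that small can fit within a single double layer. Your pigments could build identical double layers, stack them differently and still give a perfect score. Swapping methyl for chlorine does not guarantee the same packing either.

Repeat the overlay in Mercury's Crystal Packing Similarity tool with 30 molecules, or at least 20 if computing time is tight. Allow molecular differences, and begin at 20% for distances and 20° for angles. Rotate the result to make sure it reaches into the next double layer, adding molecules if it does not.

Then put the corresponding core atoms through XPac at its default tolerances. Look at which molecules belong to any 3-D construct, because the program can report one while skipping every second molecule. A low dissimilarity index says nothing about those it skipped.

Enter the pair as isostructural if nothing is skipped and the enlarged cluster matches in full. Record the count beside the deviation. If either check fails, record the common layer or subset and what differs elsewhere.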